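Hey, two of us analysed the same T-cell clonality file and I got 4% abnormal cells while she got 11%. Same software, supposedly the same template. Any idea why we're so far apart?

My best bet is that you're using different denominators. The same cells can be 4% of all leukocytes and 11% of T cells, and it's easy to read percent of total where someone else reads percent of parent. Compare the actual number of events in your final abnormal gates. If the counts match, you found the same population and just need to agree how to report it.

If they differ, put the two hierarchies side by side and work down from total events to the first big disagreement. Often it's an early gate that someone nudged. Abnormal T cells can be larger or have dim CD3 or CD45, so a tight lymphocyte, singlet or CD3 gate can lose much of the clone. Otherwise, look at the final boundary, because a small move through a smear of CD5 or CD7 shifts a lot of cells. Set that against the normal T cells in the same tube, and check whether either of you counted cells as abnormal just for being TRBC1-dim. That's a common artefact when staining without TRBC2, even in benign samples, so gate on other markers before reading TRBC1.

If the dots themselves sit in different places, check whether one of you is using the acquisition compensation and the other an edited matrix, then compare axis scaling. Reloading the original file into a fresh copy of the template with one agreed matrix should fix that. Different total event counts would mean that one of you has a pre-gated export or is loading only part of the file.

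To decide which answer is right, backgate the cells she included and you didn't. If they share the abnormal phenotype and TRBC1 restriction, 11% is probably closer. If they're a normal mix of TRBC1 positive and negative T cells, or are NK cells or monocytes, your 4% is more believable. If dim TRBC1 is their only oddity, call them indeterminate pending dual TRBC1/TRBC2 staining or an independent clonality assay. If the gating is still ambiguous, have a third person gate it blind before anything is reported. Then save the agreed plots and denominator with the case, so a gating difference doesn't look like progression at follow-up.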